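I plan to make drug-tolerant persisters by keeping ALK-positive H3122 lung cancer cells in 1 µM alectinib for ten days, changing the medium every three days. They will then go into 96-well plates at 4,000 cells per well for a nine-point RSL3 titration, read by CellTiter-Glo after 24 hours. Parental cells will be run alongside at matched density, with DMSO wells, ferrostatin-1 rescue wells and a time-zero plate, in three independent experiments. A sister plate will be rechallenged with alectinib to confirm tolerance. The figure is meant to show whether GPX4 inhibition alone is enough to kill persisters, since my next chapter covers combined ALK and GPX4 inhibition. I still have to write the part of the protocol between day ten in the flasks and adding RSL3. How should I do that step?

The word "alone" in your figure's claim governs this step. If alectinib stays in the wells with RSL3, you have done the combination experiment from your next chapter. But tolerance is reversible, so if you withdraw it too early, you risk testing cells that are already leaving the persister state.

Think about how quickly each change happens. Tolerance probably fades over days to weeks, but how soon does ALK switch back on? Washing clears the medium, yet cells that have spent ten days in 1 µM of a lipophilic inhibitor may retain enough to keep the kinase off. Your RSL3 wells would then still be a combination, and neither DMSO nor ferrostatin-1 would reveal it. The interval therefore has to be measured.

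On day ten, wash three times, dissociate gently and replate without alectinib. In a pilot handled that way, blot phospho-ALK and total ALK at intervals from one day to about two weeks, beside untreated parentals and persisters kept on drug. Read ALK itself, since other receptors can restore ERK and AKT. In the real experiments, seed so that RSL3 goes on at the earliest time ALK has recovered, and start the sister plate's rechallenge then to confirm that tolerance remains.

If tolerance is gone before ALK returns, test freshly washed cells and report sensitivity in alectinib-free medium, without claiming that GPX4 inhibition alone is enough.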